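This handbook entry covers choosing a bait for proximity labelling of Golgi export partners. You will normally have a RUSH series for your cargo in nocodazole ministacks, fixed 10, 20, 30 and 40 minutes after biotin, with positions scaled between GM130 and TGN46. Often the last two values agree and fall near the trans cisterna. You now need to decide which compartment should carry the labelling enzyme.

The series ends while the ER may still be supplying cargo. New arrivals on the cis side pull the mean backwards, so protein already gathering in the trans-Golgi network (TGN) can appear cisternal and send your bait to the wrong compartment.

1. Continue to 60 minutes or beyond, until the ER is empty but the Golgi remains measurable. With less influx, you can see whether cargo overtakes the trans marker galactosyltransferase.
2. Count immunogold in each cisterna and the TGN at a plateau time, using more than 15 stacks oriented by GM130. Electron microscopy separates pools that fluorescence merges.
3. Blot lysate and medium from a soluble version bearing a furin site. Furin resides mainly in the TGN, so largely intact cellular protein with wholly cleaved secreted protein supports passage.
4. Choose a TGN bait when all three agree, because furin can also cut after the Golgi.

Support comes chiefly from HeLa cells and other groups' findings vary, so confirm the pattern in your line before cloning baits.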